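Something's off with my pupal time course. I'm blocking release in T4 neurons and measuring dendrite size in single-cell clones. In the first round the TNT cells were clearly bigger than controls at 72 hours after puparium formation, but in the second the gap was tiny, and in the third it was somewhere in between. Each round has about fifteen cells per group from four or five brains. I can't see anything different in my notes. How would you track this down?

My best bet is sampling noise. Cells from one brain share their age, fixation and mounting, so your effective sample is nearer five than fifteen, and a real, moderate effect could easily look large, tiny and intermediate.

Plot the brain means by round, then fit genotype, round and their interaction, with brain as a random effect. If the three estimates are compatible within their uncertainty, pool them all. If they aren't, see which group moved and check these in order:

- The mix of cells may differ. T4 arbor size and shape depend on position and subtype, so compare within one medulla region and, where identifiable, one subtype.
- Staging may have drifted, particularly if the controls moved. Collect white prepupae within a one-hour window and keep both genotypes together at 25°C.
- Toxin onset or level may vary if only the TNT cells moved. In MARCM clones, GAL80 perdurance can delay expression, so fix the heat shock timing and stain for TNT.
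- Mounting or tracing may differ. Use spacers, and remeasure all rounds shuffled and blind.

Next time, aim for about ten brains per genotype, with two or three cells each, processed together against inactive TNT. Include newly eclosed adults, which are easier to stage and will show whether the difference lasts or reflects shifted developmental timing.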